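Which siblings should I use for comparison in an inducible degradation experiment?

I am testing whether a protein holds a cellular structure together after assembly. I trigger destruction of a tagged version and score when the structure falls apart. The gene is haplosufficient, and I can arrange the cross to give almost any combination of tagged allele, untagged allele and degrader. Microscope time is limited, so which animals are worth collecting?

Best answer: Most people reach for induced tagged/+ siblings, trusting the untagged copy to cover the loss. But haplosufficiency does not show that a structure can survive losing subunits already built into it. Those siblings can have roughly half the full phenotype, making your effect look smaller.

Collect tagged-only and tagged/+ animals, each with and without the degrader. Those without it are your negative controls, and induced tagged/+ animals are a partial-loss group. Support comes from cohesin and is inconsistent across labs, so compare your two tagged/+ groups to learn whether it holds for your protein.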